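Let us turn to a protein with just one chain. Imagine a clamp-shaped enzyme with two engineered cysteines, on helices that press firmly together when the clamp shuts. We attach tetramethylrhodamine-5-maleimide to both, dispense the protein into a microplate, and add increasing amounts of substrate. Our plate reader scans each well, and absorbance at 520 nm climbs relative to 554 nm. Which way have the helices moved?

Most people would plot that ratio and announce closure. But stacking takes elbow room, and dyes on stubby tethers may align only after the clamp loosens. That explanation remains tentative, so calibrate the band against known conformations.

For direction, install the polarization filters. Compare mostly doubly labeled enzyme with enzyme so lightly labeled that dyes rarely have partners. Energy hopping between neighbors, called homo-FRET, lowers anisotropy. If substrate raises anisotropy only in the doubly labeled wells, infer separation, once a lifetime instrument confirms unchanged lifetimes, because quenching can mimic that rise.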